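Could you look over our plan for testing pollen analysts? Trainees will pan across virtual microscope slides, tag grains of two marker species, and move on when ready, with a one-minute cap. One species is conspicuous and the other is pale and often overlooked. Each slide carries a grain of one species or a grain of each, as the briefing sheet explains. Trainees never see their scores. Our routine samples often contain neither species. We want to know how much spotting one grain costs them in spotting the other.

Rewrite the briefing first, so that a slide could be empty: "A slide may hold zero, one or two marker grains. Tag any you see, then select Next." Remove promises of a grain from the spoken briefing too, and let Next work without a tag. Include some blank slides to keep the statement honest.

Your present sheet tells trainees who have found nothing that they must have overlooked something. They will pan until their first find and then feel free to leave. That raises detection of lone pale grains while doing little for finding both. Since lone grains supply your baseline, the apparent cost of a first find, called the subsequent search miss effect, grows. A short practice with answers is unlikely to undo this.

The remaining steps are these.

1. Make two copies of each two-grain slide, replacing a different marker with ordinary pollen in each. Put the three versions in separate blocks.

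2. For each trainee, calculate P(conspicuous grain found alone) × P(pale grain found alone) − P(both found on two-grain slides). The product is what independent detection predicts.

3. In a pilot, compare total viewing time for hits and misses on one-grain slides, entering timeouts as 60 seconds. Similar times suggest that people will leave empty-handed. If misses crowd the cap, especially alongside wrong tags, revisit the briefing and controls.

4. Publish the briefing verbatim, with one-grain and two-grain accuracy shown separately. If cohorts differ, see which component moved, because a higher baseline alone does not show worse detection of a second grain.

A promise could inflate the estimate as much as roughly threefold, but the evidence is limited and your slides may behave differently, so take the pilot seriously. Keep the cap, since untimed search is untested, and remember that no briefing removes expectations altogether.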